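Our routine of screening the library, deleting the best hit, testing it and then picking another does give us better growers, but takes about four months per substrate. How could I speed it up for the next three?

Run all three substrates together and build mutants in parallel, since the repeated build-and-test rounds probably take most of your time.

- Screen all three in triplicate on one sequencing run, sharing time-zero and reference samples. Add a few related substrates.
- Plate the enriched pools and identify winners by Sanger sequencing their barcodes. You can test these immediately, though some may carry secondary mutations.
- Delete the top four or five genes per substrate in one batch and compare them in a plate reader. CRISPRi is quicker for triage if it already works in your organism.
- Where the parent can't grow and a repressor wins, include a double with any weaker repressor that scores strongly on a related substrate and adjoins relevant catabolic genes. It won't always help, but testing singles first can discard a partner that only works in combination.
- Keep passaging the pools as a fallback, since evolution can find point mutations that insertions miss.

Order primers the day the counts arrive. With routine genetics, four to six months for all three is a reasonable target.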